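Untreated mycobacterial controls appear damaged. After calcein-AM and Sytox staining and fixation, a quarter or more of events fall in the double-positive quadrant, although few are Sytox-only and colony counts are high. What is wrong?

Your cells are probably alive. With high colony counts and few Sytox-only events, the likeliest explanations are a Sytox boundary set too low or an ageing culture. Exponentially growing M. tuberculosis should read about 90% calcein-only or better even after fixation, though you should confirm that baseline for your strain and medium. I'd consider these causes in order:

1. The gate or compensation is off. Live cells have some Sytox background, so use unstained cells for the calcein threshold, but draw polygons around the whole stained live cluster and the heat-killed population. If a calcein-only tube also appears double positive, correct the spillover. Ordinary green calcein-AM can't be separated from Sytox green with standard filters, so that pairing needs calcein violet instead.
2. The culture is old. After a week or more, untreated M. tuberculosis can drift this far into the double-positive gate while colony counts stay high. Use mid-log cultures at OD 0.3 to 0.6, with age-matched controls at every time point.
3. Clumps containing live and dead cells are registering as single events. These have high scatter or pulse width. Keep 0.05% Tween 80 in the medium and any washes, let large clumps settle, and gate singlets.

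Check the gates and backgate the double positives in your existing files first. Then stain a young culture alongside your usual one, using the same gates for both. A drop in double positives in the young one points to age.

If bright double-positive singlets persist, try gentler handling, since injured cells can admit Sytox and still form colonies, and a three- to tenfold lower Sytox concentration, checking that killed cells stay bright. One spin to remove the dye before fixing is normally enough, so test extra washes last.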